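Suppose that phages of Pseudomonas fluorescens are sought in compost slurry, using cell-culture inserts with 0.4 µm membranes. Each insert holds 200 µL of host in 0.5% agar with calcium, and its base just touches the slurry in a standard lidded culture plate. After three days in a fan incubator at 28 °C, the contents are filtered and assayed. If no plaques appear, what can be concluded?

The design assumes that a small culture stays wet because it touches a larger body of liquid. Yet water can escape from any vented vessel with a porous floor, upward as vapour or downward towards a lower level, and need not return as fast as it leaves.

Here the agar stands above the slurry for three days, beneath a lid made to admit air. In filter plates arranged this way, soft agar can yield no coliphage even when the reservoir contains it, probably because of evaporation, drainage or both. The same failure is only a suspicion for inserts, but it would make compost that contains phages appear to have none. Absence therefore cannot be concluded.

The experiment should be repeated with adhesive PCR film pressed around the whole rim of each insert, and the outer plate wrapped in Parafilm. In filter plates, sealing neither keeps phages out nor prevents enrichment on aerobes. To check that this carries over, set sealed and lidded inserts on a known phage at 10^6 PFU/mL, and divide insert titre by reservoir titre. A working arrangement should give about one without hosts and well above one with them, while each insert keeps its starting volume.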